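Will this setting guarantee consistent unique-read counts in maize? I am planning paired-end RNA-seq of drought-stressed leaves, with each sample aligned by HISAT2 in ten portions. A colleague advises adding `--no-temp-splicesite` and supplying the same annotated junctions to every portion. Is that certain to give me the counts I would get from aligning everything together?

No, it is a reasonable but unproven fix. Without it, aligning in portions turns some multimapped reads into reportedly unique ones. For HISAT2 2.1.0 on deep human data with paired reads near 100 bases, ten portions means 1–2% more unique reads and up to about a tenth fewer secondary alignments, at virtually the same alignment rate. That does not imply better placement, and the size in maize is unknown.

The flag does stop each process from reusing junctions it has learned, which is the suspected cause. To find out whether you need it, align a typical leaf sample with defaults, once in ten portions and twice together. Keep the version, index and threads per process constant. Compare unique counts, secondary alignments, positions and your drought analysis inputs, using the repeat to judge noise. If nothing important differs, carry on with defaults.

Otherwise, repeat those runs with your colleague's settings. Both arrangements could agree while overlooking unannotated junctions, so also compare their spliced reads with the original undivided run. Adopt the settings if the gap becomes negligible and the junctions you need survive. Failing that, align each sample together using defaults.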